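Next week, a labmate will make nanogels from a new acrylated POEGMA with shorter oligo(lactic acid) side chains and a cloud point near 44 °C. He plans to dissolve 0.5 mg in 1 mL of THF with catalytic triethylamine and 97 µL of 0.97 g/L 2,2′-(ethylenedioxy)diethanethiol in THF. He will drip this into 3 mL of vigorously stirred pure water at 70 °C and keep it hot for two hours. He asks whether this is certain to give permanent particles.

It is not certain, but it is the right first attempt. With the lightly acrylated oligo(lactic acid) POEGMA that clouds near 38 °C, addition from THF produces particles that outlast cooling and swell almost threefold in diameter. Abruptly heating the same reagents in water alone produces particles that fall apart at room temperature. His polymer has a different composition, and success with it remains to be shown.

He should keep the amounts and order as written, with all three ingredients together in the THF and no salt in the water. The vessel belongs in a fume hood, vented so that the solvent can evaporate during the opening hour.

What his plan lacks is a test of the product. A good size at 70 °C will not do, because unlinked chains also form particles there. He should add a dithiol-free twin and compare diameter and scattering intensity in pure water when hot, at 25 °C and after rewarming. He should go ahead, and adopt the recipe if his particles swell and shrink again while the twin dissolves.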